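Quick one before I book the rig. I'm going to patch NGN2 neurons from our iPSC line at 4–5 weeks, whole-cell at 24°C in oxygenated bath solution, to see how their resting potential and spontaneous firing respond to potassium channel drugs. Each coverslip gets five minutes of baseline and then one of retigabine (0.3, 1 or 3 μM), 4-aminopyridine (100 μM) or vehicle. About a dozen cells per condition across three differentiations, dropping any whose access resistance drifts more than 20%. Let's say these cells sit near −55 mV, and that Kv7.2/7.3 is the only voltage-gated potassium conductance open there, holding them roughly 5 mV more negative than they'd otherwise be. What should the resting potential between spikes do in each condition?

I'll start with the size of the conductance. If potassium reverses near −95 mV and the cell would sit at −50 mV without Kv7, then resting at −55 mV needs a Kv7 conductance about an eighth of everything else. Retigabine shifts activation negative, by roughly 5, 10 and 20 mV at these doses, recruiting channels that were closed. So the existing 5 mV contribution isn't a ceiling, although the response limits itself as hyperpolarisation closes channels again.

Could 4-aminopyridine act on Kv7 too? For a 2 mV depolarisation, I'd need it to block something like half the channels. Kv7.2/7.3 is largely insensitive at 100 μM, and appreciable effects on Kv7 channels generally need millimolar concentrations, so I can dismiss that. Its main targets here are Kv1 and Kv3 channels, which by the stated assumption are closed at rest. It may broaden spikes and increase synaptic activity, so I'd measure voltage in quiet stretches away from afterpotentials.

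I also wonder about Kv7 rundown as the pipette dialyses the cell. Even complete loss would depolarise it by only 5 mV, and with ATP in the pipette over a short recording at 24°C, I'd expect much less. The vehicle group will show any such drift.

I therefore expect retigabine to hyperpolarise the cells in a concentration-dependent way, by roughly 1–2 mV at 0.3 μM, 3–5 mV at 1 μM and 6–9 mV at 3 μM. Spontaneous firing should fall and may stop at the top dose, while the lowest dose may be hard to distinguish from drift. With either 4-aminopyridine or vehicle, the resting potential should stay near −55 mV, even if 4-aminopyridine changes spike shape or firing. I'd book the rig as planned.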